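Density separation is meant to reveal how much of a soil's carbon is bound to minerals. According to my reading, rinsing away the separating salt also strips carbon, probably by dispersing particles and dissolving organic matter. The mineral pool comes out too small, by different amounts in different soils.

Mitochondrial enrichment should make a scarce damage marker easier to see. Yet in parkin-mutant flies it erases most of the difference from normal animals, probably because the worst mitochondria are spun into unwanted fractions. Both procedures tidy away some of what they were meant to measure.

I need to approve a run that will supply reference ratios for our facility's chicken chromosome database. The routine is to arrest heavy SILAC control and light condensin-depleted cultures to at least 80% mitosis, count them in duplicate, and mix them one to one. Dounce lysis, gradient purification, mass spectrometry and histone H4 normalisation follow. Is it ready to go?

The routine assumes that shared handling means equal losses. That fails whenever a cleanup selects on a property in which the samples differ. My gradients stand where the soil rinses do, and my depleted chromosomes resemble the damaged mitochondria, being probably too frail to purify normally. Their recovery is about half the control's, so the raw ratios would show widespread false depletion. The H4 step might merely exchange that for false enrichment, if contaminants don't track chromosome yield, and we'd archive the errors as reference values.

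Soil can go unwashed and flies can be lysed whole, but I need purified chromosomes, so I'll move the mixing step before approving this. We'll grow extra depleted cells and keep the cultures apart throughout isolation, pooling about three preparations each. We'll read DNA by PicoGreen before any SDS goes in, then combine equal masses. H4 normalisation stays, but only after I've seen that all the raw core histone ratios are near one.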